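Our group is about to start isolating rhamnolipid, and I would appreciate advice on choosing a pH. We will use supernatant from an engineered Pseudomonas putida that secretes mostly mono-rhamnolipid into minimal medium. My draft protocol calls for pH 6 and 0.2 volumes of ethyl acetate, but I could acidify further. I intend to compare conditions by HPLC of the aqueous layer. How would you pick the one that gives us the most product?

Start from pH 3, and compare conditions by what is in the solvent. At pH 1, 3 and 6 alike the aqueous layer ends up almost empty, so it cannot pick a winner. Meanwhile, about a third to three quarters of the rhamnolipid is absent from the clear extract. You get the least interphase, the layer between the liquids, at pH 3, though even there you should expect to lose a third or more.

To see whether pH 6 is worth keeping, save some starting supernatant and extract triplicate aliquots at each of the two pH values. Use your 0.2 volumes of solvent, shake for 30 minutes at 250 rpm and room temperature, then centrifuge. Keep each interphase and extract it with acetonitrile.

Find the mass in the starting sample, water, clear solvent and interphase extract as HPLC concentration times measured volume. If the fractions total less than you began with, check volumes and calibration. Divide solvent mass by starting mass. Stay at pH 6 if it recovers nearly everything, and otherwise adopt whichever pH recovers more.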